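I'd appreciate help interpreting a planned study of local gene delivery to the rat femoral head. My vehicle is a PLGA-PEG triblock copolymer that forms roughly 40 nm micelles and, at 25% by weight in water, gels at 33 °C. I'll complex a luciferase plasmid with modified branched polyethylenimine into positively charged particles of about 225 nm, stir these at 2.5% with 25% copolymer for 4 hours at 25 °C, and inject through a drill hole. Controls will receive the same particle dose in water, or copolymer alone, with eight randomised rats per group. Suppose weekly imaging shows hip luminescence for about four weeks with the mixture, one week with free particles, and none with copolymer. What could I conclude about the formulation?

My first question is whether the mixture still gels, since 33 °C describes the copolymer alone. Cationic particles could adsorb micelles and shift the transition or soften the network. However, the copolymer outweighs them ten to one, and the particles are much larger than the micelles, so they offer relatively little surface. Most micelles should remain free to associate. A modest shift seems plausible, but losing gelation in the hip would take an upward shift of roughly four degrees or more. Four weeks of local expression would also be hard to explain if the mixture simply drained away like water. Tube inversion of the loaded mixture at 37 °C would confirm gelation, and the comparison between groups holds either way.

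I also wonder how directly the light reports release. Luciferase turns over within hours, so a signal at four weeks means continuing expression, but that could come from cells transfected gradually or from a larger early transfection that takes longer to fade below detection. The weekly intensities will help here. A similar or lower early signal followed by a slower decline would favour sustained delivery, whereas a higher curve falling in parallel would favour better initial retention or uptake. Either would be a real benefit of the vehicle, because the particle dose is matched and copolymer alone gives no light.

I would conclude that the formulation keeps the particles able to transfect and extends detectable expression at the hip from about one week to about four, with roughly a week's resolution. The likeliest explanation is a gel depot that retains the particles and releases them gradually. I would report this as prolonged local gene expression, leaving the exact release rate and the identity of the expressing cells to release measurements and tissue sections.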